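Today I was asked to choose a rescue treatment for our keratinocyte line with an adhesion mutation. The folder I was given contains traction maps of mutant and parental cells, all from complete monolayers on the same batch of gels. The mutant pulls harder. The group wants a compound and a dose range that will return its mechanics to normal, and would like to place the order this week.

Most people would order a myosin inhibitor. But normal traction can fall almost threefold at closure, and my mutant might simply miss that fall. At 80% coverage it could already be too weak, and I would weaken it further.

That pattern is not established for keratinocytes, so I will check by running both genotypes at 80% and 100% together, at equal culture age, in three independent experiments. I will compare ln(mutant / parental traction) between coverages and plot absolute values. If only the parental cells change, the rescue should aim to restore that response.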